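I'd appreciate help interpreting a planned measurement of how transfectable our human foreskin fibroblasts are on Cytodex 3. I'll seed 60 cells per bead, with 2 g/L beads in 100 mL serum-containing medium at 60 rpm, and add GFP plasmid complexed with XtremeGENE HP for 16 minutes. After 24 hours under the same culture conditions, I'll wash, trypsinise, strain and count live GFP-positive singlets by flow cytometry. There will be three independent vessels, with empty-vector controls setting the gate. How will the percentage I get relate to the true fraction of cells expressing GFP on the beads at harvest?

Cytodex 3 carries cells on a surface layer of denatured collagen, which trypsin digests readily. Thorough trypsinisation therefore releases GFP-positive and negative cells alike, and the strainer retains the beads. GFP is intracellular and stable, so it survives the harvest, and flow cytometry then scores a sample of that population cell by cell.

Stirring at 60 rpm might alter how many complexes attach and enter, but that would change the true fraction and your measured percentage together. To separate the two, it would have to bias which cells you recover or detect, and there is no good reason to expect that.

Your percentage should therefore be a close estimate of the fraction of live cells expressing detectable GFP on the beads at 24 hours. Very dim cells will fall inside the empty-vector gate, as in any flow assay. Counting 10,000 live singlets gives a standard error of at most about half a percentage point, so variation between vessels will probably dominate. Report the mean and spread of the three as the efficiency under your stirred conditions.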